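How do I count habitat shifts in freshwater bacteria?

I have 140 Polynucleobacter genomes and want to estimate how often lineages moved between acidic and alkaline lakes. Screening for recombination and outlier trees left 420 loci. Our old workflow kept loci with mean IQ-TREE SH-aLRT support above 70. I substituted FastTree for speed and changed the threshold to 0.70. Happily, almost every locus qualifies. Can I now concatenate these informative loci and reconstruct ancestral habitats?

Best answer: Redo the locus selection first, because your count of shifts depends on the tree it produces. FastTree's SH-like supports run much higher than IQ-TREE's SH-aLRT supports, and converting 70 to 0.70 fixes only the units. Nearly all loci can pass under FastTree where only about half would under IQ-TREE. You may have switched off most of your filter.

1. Rebuild the gene trees with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`, giving each locus one core. Allow several times longer for the workflow, and limit candidate models with `-mset` if needed.
2. For each tree, add up the internal branch supports and divide by the number of those branches, counting zeros. Divide by 100 and start with a threshold of 0.7–0.75.
3. Should you need FastTree, use a double-precision build with `FastTree -nt -gtr -gamma`. Put about 50 representative loci through both programs and pick the FastTree threshold, probably a higher one, that best reproduces IQ-TREE's choices. This is sensible but unproven, so confirm it on separate loci. If the programs order the loci very differently, use IQ-TREE.
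4. Plot the scores and count the survivors. Whenever FastTree passes almost everything, check a sample in IQ-TREE before describing them as informative.
5. Concatenate the selected loci and run IQ-TREE with model selection and several independent searches.
6. Build a second tree from all 420 loci and compare the two. With your present selection, agreement would say little, because the inputs are almost identical. Report the program, model and fraction kept with your threshold.

Then reconstruct habitats on both rooted trees and see whether the number of shifts changes. Support filtering has not been shown to make the species tree more accurate, so treat shifts found on only one tree as uncertain. Evidence on the size of the support gap is also narrow, but your two sets of scores will reveal it for your genomes.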